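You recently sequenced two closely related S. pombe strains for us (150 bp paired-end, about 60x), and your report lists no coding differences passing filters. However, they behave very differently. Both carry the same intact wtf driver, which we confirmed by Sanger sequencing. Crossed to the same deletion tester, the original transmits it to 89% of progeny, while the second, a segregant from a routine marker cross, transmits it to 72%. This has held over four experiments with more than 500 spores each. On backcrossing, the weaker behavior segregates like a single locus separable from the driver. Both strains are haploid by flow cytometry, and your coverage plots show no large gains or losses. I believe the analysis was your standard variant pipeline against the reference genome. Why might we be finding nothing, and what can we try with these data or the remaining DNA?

The likeliest explanation is a suppressor that our standard pipeline can't see, particularly another wtf gene converted into a matching antidote by copying part of your driver during the marker cross. Reads from a converted tract can map to the donor copy or be discarded as ambiguous, leaving no passing variant. A noncoding change or small structural variant would also escape a coding report.

I'd work in this order:

1. Ask us to compare the strains directly, including noncoding, filtered and mixed-allele calls, and retaining reads with low mapping quality.
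2. Inspect every wtf locus for a local coverage dip with a matching rise at the driver or another paralog, which whole-genome plots would hide. Check clipped reads and discordant pairs, and compare k-mers between strains to avoid reference bias.
3. Amplify candidate wtf loci in both strains from unique flanks beyond the neighboring LTRs and Sanger-sequence the whole genes, even if coverage looks normal. Start with antidote-only paralogs most similar to your driver's poison. Look for tracts copied from the driver, particularly in the last exon, and changed repeat counts, since these can decide which poison an antidote neutralizes. Your driver's Sanger result says nothing about these other copies.
4. If nothing stands out, assemble both strains from Nanopore or PacBio reads at 30x to 50x. This is the most decisive option, so start here if time matters. Re-extract gently if the remaining DNA is mostly below 10 kb.

Keep your backcross progeny, because similarity alone doesn't prove suppression, and a real candidate should track with weak drive in about 20 of them. Sequencing weak and strong pools is the fallback, though such similar strains offer few mapping markers. Finally, replace the candidate with the original allele and check that transmission returns to about 89%.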